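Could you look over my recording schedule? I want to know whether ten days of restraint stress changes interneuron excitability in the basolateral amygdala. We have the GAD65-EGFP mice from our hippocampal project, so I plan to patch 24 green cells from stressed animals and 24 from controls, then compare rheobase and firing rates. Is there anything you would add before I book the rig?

Add biocytin and classify every cell. Despite this line's hippocampal selectivity, roughly a third of its green basolateral amygdala cells appear to be principal neurons, which could create or mask your stress effect. The evidence is limited, so first count CaMKII-positive green cells in several of your mice. Meanwhile, schedule 36 recordings per group to keep about 24.

Accept cells with sparsely spiny dendrites and VGAT-positive boutons as interneurons. Report densely spiny, CaMKII-positive cells separately, and do likewise for ambiguous ones. Spike shape cannot decide, because CCK basket cells also fire fairly broad spikes.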